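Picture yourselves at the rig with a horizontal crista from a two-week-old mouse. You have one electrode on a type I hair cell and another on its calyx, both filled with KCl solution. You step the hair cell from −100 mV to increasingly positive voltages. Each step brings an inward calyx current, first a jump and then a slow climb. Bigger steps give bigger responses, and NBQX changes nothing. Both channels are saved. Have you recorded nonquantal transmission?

You can't tell yet. If the hair cell seal has failed, your commands push potassium out of the pipette onto the calyx. That can produce everything I just described, including the resistance to NBQX.

So look hardest at the presynaptic channel, in those very sweeps, with leak subtraction off. Divide holding voltage by holding current. You want more than roughly 100 MΩ, and 10 MΩ is practically an open pipette. Do 10 mV steps around −100 mV give membrane capacity transients? Do larger steps give nonlinear activation and tails? A failed electrode loses these and draws a straight current-voltage line through the origin. Trust shape over size, because healthy type I cells pass huge currents too.

Now turn to the calyx. A real response builds gradually and drops abruptly, whereas the artifact jumps equally at onset and offset. Step the calyx itself by +10 mV and fit its slow relaxation. A time constant within about 10% of your response's also points to artifact.

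These numbers are only guides, and partial failures can be subtle. Drop the failed sweeps before you say "transmission."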